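A poor neutrophil yield, read hastily, says that the mouse had few neutrophils. From my reading, though, isolation by removing unwanted blood cells recovers fewer when platelets cling to them, probably because those clumps are removed as well.

Crabs offer a similar trap. One molting hormone sits in small, fragile parts of its storage organ, so an incomplete dissection can pass for secretion, while a peptide spread throughout looks normal. In each case, handling decides which part of the target gets counted.

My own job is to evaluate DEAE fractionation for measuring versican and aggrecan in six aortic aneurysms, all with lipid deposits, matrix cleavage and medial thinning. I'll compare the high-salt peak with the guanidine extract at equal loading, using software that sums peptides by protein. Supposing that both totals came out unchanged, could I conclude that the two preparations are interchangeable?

I too would be counting survivors, whose makeup can shift behind a steady number. The peak retains molecules with glycosaminoglycan chains. Cleaved N-terminal G1 domains lack these and elute early, so they are my lost clumps or torn tissue. The protein total could reassure me as falsely as the crab's second peptide, though for a different reason: gains and losses can cancel within it.

So I couldn't conclude that. In aneurysmal aorta, with proteoglycans enriched only some threefold, G1 signal falls below that of the extract while C-terminal G3 tends to rise. I'll sum intensities in 50-residue bins and plot log2(late peak/extract) along each domain map, donor by donor. I'll also blot the early peak for the G1 fragment versikine, and take total extractable G1 from the unfractionated material.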